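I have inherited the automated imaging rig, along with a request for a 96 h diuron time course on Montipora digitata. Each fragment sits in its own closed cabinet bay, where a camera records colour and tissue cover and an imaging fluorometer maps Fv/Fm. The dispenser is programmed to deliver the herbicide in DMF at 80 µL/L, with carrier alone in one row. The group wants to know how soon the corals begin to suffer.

What could the rig tell me about that carrier row? It reports death, tissue loss, paling and yield, all of which can stay flat at roughly fifteen times the customary 100 µL/L DMF limit. Yet this species can push out its mesenterial filaments, the digestive threads, below that limit. Sampling the same signals more often gives me no assurance that the animals are unstressed.

I would rather fill the dispenser with saturated seawater. I will stir surplus diuron in glass for at least two days at the rig's temperature, leave it an hour, and draw the particle-free middle 80% with a glass pipette. Seawater dilutions will make the treatments, which I will renew at 48 h and assay fresh and aged.

Should DMF have to stay, I will hold it near 6 µL/L or lower throughout and add a seawater-only row. Both control rows will go under the stereomicroscope for filament ejection and deep polyp retraction. An excess with carrier means less DMF and a possibly confounded time course. The warning rests on one clone, and no safe dose is known.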